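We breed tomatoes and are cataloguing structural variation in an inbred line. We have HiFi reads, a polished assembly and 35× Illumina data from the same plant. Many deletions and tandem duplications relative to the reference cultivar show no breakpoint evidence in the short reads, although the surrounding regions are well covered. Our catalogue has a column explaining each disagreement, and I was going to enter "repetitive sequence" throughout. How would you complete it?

Measure how distinctive each junction is and how many error-free reads cross it before filling in that column. Missing evidence can reflect either. In human data, most unsupported duplications and a sizeable minority of unsupported deletions have junctions that short reads could recognize. That evidence is narrow and may not transfer to tomato, so establish your own proportions.

1. Prepare the alleles carefully, since a wrong consensus base both creates false novelty and makes good reads look faulty. Use variants spaced at least 4 kb apart, separate long reads by allele wherever the plant is heterozygous, and build consensuses with 2 kb on each side. Accept those with exactly one structural variant of the right size, at least three closely matching spanning reads and no leftover variants on that haplotype.

2. Slide a read-length window through every position crossing a breakpoint. Align each window to the local reference and to the same reference edited to contain only the variant. Divide the number scoring higher on the edited version by the total to get expected support. Below 0.3 is low, and 0.5 or more is high.

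3. Align your Illumina data to the alleles and count reads crossing a breakpoint with no mismatch or indel. Good regional coverage is no substitute, as it includes faulty reads and reads from other repeats. Compare against supported variants of the same zygosity. The usual warning level of under five reads applies to human data at 50×, so recalibrate it for your mostly homozygous line.

4. Tabulate the two measures together, separately for deletions and duplications. Enter "uninformative junction" for low expected support and "probably poorly sequenced" for high support with scarce clean reads. Allow both problems at one locus. Where both measures are high, review aligner and caller cutoffs, because the score advantages may be tiny.

5. Simulate 35× reads of your read length from the assembly. If sequencing is at fault, nearly all the distinctive junctions should acquire evidence.

Publish each class's fraction, without naming a mechanism. These counts cannot separate dropout, base errors and mismapping.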